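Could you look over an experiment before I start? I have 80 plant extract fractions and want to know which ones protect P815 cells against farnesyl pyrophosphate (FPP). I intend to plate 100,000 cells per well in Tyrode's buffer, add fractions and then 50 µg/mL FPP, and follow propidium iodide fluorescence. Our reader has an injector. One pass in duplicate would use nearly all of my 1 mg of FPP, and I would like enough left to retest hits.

Calcium is necessary for FPP killing, but it can also precipitate the lipid, and Tyrode's contains it from the outset. Use your injector to deliver calcium last.

Wash twice in calcium-free PBS and plate the cells in 80 µL of 0.9% NaCl with 2.5 µg/mL propidium iodide. Give the fractions 20–30 minutes and take a baseline. Mix in 20 µL of 5× FPP in saline. Ten minutes later, inject CaCl₂ to 2 mM and shake, matching the delay across wells. Read every 30 seconds for an hour and divide by baseline.

Titrate from 6 to 30 µg/mL first. Death should become detectable around 9–12, and you will probably screen at 12–30, using about 200–500 µg for your duplicates. Test both orders in saline too, since the buffers' other differences could account for some of that saving.

Include FPP-only and calcium-only wells, plus 100 µM triphenylphosphine oxide as a protective control. Plant fractions can carry calcium chelators or potassium, so rule out both when you retest hits.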